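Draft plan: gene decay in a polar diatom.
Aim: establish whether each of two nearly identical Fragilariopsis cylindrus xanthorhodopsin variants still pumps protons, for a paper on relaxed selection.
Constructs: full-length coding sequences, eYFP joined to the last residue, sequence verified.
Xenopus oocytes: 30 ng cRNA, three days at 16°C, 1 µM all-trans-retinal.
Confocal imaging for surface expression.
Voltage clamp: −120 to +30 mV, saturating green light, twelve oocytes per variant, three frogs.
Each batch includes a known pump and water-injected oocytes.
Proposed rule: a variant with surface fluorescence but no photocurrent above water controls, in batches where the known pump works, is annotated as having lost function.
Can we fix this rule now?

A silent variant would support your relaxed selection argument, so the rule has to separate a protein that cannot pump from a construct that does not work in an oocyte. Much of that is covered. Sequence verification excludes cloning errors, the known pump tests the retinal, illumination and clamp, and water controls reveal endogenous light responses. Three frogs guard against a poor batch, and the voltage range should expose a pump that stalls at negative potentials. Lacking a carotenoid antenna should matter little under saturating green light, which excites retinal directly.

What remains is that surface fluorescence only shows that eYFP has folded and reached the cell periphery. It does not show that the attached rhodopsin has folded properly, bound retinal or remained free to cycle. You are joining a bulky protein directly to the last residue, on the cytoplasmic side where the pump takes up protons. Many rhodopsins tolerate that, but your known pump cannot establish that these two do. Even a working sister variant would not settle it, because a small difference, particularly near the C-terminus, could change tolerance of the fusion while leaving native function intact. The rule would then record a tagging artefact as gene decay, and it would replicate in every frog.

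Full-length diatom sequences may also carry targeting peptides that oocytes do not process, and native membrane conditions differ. Simply removing eYFP could therefore exchange one uninformative negative for another, since an untagged pump that never reaches the surface is silent too.

Argument cannot tell us whether either problem affects your proteins. The experimental evidence is thin, but it shows that a C-terminal tag, even a small epitope, can abolish a working rhodopsin's current, and that the unmodified protein can also give almost nothing because it is poorly delivered. One empirical remedy is to trim the predicted targeting peptide, add residues 1–105 of the rat gastric H+/K+-ATPase β-subunit at the N-terminus, and put the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Why that insert helps is unresolved.

Do not fix the rule as drafted. Retest any silent variant in that redesigned form and untagged, in the same batches as the direct fusion, keeping your 30 ng of cRNA and three days in retinal. A clear pump current from any version means it is functional. If all stay silent, score it as undetermined, and require an independent assay of untagged protein before claiming loss.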